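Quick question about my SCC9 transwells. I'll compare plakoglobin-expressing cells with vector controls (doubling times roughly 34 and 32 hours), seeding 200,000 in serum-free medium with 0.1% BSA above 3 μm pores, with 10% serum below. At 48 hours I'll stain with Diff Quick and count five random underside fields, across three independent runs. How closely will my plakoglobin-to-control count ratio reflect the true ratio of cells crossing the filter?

Let's write the underside count as cells that crossed, multiplied by any subsequent growth and by the fraction still attached. Only differences between the lines distort our ratio.

For growth, 48 hours gives us about 2.66-fold expansion at a 34-hour doubling time and 2.83-fold at 32 hours. Dividing gives 0.94, so we get roughly a 6% bias against plakoglobin even if every cell crosses immediately and grows at full speed. Most will cross later, making the likely bias a few percent.

Could plakoglobin change how many cells drop off underneath? We would need substantial, unequal losses, and adherent squamous cells in 10% serum should mostly stay on the membrane. A glance at the lower well would reveal major shedding.

The 3 μm pores are tight for these nuclei, so we may see cytoplasmic protrusions from cells that have not crossed. Diff Quick distinguishes nuclei, so we can exclude those by counting only nucleated cells after wiping the upper surface. Tight pores may lower both counts, but that is part of the true crossing rate.

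We should therefore get a ratio that closely tracks the true one, with growth pulling it down by a few percent, at most about 6%. Field-to-field scatter will probably be larger than that bias.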